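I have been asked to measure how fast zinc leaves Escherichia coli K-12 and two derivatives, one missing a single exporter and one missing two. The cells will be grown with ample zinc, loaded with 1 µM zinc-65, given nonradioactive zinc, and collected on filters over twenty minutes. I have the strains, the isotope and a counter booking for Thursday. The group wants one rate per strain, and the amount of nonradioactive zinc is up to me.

Most people would give all three strains 1 mM, expecting a bigger excess to release label faster. But that chase is also a zinc dose. If influx outruns export, the surplus may inhibit the cells and dilute the tracer competing for exporters. Near a strain's growth limit, a tenfold stronger chase can cut measured efflux by roughly 40%.

So my first job is to find each strain's half-inhibitory concentration for growth (IC50) in the assay medium. I cannot borrow the parent's value, since exporter deletions can lower it over a hundredfold. I will start near a tenth of each IC50, check that this still greatly exceeds the tracer, and add doses on either side.

A gentle chase lets some tracer keep entering. The fraction of uptake remaining is (Km + L)/(Km + L + U), where Km is the uptake constant, L the tracer concentration and U the chase concentration. If it is substantial, I must call my rates net rates. A parallel chase with 100 µM EDTA will suppress uptake without adding zinc.

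The counter cannot see unlabeled metal, so I also need total cellular zinc by ICP-MS before and after every chase. Loading parallel cultures with enriched zinc-67 will give me total zinc and retained label together.

I will fit C(t) = C0 × exp(−kt) and take k × C0 as the initial rate. Because a fitted C0 above the measured load inflates that rate, I will also compare k and the fraction retained, alongside unchased cells.

Wherever label loss slows while total zinc soars, I will mark the dose as overload and go lower. That would not show that total export fell, because tracer flux is total flux times the labeled fraction of the exportable pool.

The evidence for this slowdown is narrow, and my parent strain may have enough export capacity to escape it. The dose series will tell me.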